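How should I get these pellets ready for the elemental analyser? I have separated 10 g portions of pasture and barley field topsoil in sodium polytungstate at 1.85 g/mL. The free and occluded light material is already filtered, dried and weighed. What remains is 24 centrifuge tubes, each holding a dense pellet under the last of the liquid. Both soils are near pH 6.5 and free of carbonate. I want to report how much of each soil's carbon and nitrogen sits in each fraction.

Best answer: Dry those pellets without washing them. Aspirate all the liquid you can, move each pellet to a tared dish, keeping any transfer water, and dry to constant mass at about 50 °C. Weigh it, salt included, and grind the whole lot.

Rinsing looks like good housekeeping, but your soil is now saturated with sodium. As the salt concentration falls, particles probably disperse and organic matter dissolves, and spinning harder cannot retrieve dissolved carbon. Three washes can cost roughly a tenth of total soil carbon. That figure rests on few soils, so wash a spare replicate if you want your own.

Calculate pool C (g/kg soil) = measured C (g/kg fraction) × salty fraction mass / starting dry soil mass, and likewise for N. The salt lowers the concentration and raises the mass by the same factor, so it cancels.

Do analyse your reagent powder for both elements, since ordinary polytungstate can carry enough nitrogen to inflate that pool. Finally, compare summed pools with bulk soil. Nitrogen recovery above 100% suggests contamination.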